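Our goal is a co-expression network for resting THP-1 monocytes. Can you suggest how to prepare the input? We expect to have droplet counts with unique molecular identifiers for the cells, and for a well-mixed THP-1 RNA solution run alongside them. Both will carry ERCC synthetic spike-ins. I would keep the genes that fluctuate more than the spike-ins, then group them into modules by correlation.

Droplets sample molecules randomly, creating Poisson noise. In some RNA-solution runs, genes show little more than that while ERCCs are noisier, so your filter could discard module members. This isn't consistent across labs, so inspect your solution's n droplets.

From each transcript's counts k_i and the THP-1 totals N_i, get M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). If genes give V/M near 1 but equally abundant ERCCs give more, omit the ERCCs and select network candidates by ranking V/M in cells.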